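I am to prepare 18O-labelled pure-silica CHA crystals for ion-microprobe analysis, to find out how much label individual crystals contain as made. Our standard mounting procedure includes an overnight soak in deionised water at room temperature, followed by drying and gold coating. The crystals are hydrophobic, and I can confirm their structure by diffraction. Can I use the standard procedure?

Changing instruments doesn't change the chemistry. CHA exchanges framework oxygen with liquid water even at room temperature, so soaking removes label, possibly with no obvious change in diffraction. I would be measuring what the soak left behind.

I'll try dry mounting first and check the isotope ratio promptly. Before soaking any valuable crystals, I'll soak half of a small portion, keep half dry, dry both identically and compare their 18O/16O ratios. A drop beyond scatter means lost label. Anything wetted gets its own new value, and my as-made figure will come from unwetted crystals.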